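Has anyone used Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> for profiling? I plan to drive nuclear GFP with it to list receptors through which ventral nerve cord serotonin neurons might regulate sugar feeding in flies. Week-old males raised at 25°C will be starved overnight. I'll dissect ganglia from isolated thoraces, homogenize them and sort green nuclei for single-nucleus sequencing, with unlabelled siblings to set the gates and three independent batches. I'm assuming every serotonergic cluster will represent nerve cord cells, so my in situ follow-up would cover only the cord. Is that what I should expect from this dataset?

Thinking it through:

Where could a serotonergic nucleus from outside the cord come from? I start with the flip-out. It is permanent, so any cell that expressed tsh-LexA during development can stay free of Gal80. By one week, some brain serotonin neurons could be green. Would they reach the sorter? No, because the heads are removed first. Their descending axons remain in the cord, but their nuclei do not.

Could those cut axons still contribute? They can spill RNA into the homogenate, and some may stick to other nuclei. Sorting dilutes that material. I would expect faint background from it, far too little to form a cluster with coherent Trh, SerT and Vmat expression.

What about neighbouring tissue? The gut and its nerves run close to the cord, and scraps of muscle or fat may come along. But the ganglia are dissected out before homogenization. A stray nucleus would have to pass gates set on unlabelled siblings and also carry a serotonergic profile. That seems unlikely to build a cluster across three batches.

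Does overnight starvation change anything? It may shift receptor expression or split a cell type by activity state. It does not change where the cell bodies sit.

I can't confirm who has used this exact combination, but I am fairly confident that your serotonergic clusters will be nerve cord cells. The dissection secures that even if the genetic restriction is imperfect. Go ahead as planned, with in situ follow-up in the cord only.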